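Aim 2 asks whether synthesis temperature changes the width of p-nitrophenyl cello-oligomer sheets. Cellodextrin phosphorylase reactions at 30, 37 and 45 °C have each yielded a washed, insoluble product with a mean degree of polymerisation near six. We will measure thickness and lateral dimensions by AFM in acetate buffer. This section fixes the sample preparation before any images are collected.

All three products will go on untreated, newly cleaved mica. We exclude graphite because it yields soft, circular features with unreliable edges, even though their heights look about right. Each aqueous suspension (60 µL, 4 mg/mL) will air-dry on 1 cm² for 16 hours before rinsing and rehydration, since adsorption from dilute suspension without drying has not been validated. Widths will come from isolated sheets whose edges persist on a second scan. Support effects are only sketchily characterised, so conclusions will apply to particles bound to mica, dried and rewetted.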